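What if a control does some of the treatment's job? In Chlamydia-infected cultures, the medium change used to deliver a solvent control itself reduces histone methylation, possibly by replenishing cofactors. A drug intended to lower that methylation is left with less to act on.

In particle-capture assays, blanks without the target protein can still attach to lactobacilli, probably by their sugars, so subtracting them discards real binding. Either way, an active reference narrows the measured difference.

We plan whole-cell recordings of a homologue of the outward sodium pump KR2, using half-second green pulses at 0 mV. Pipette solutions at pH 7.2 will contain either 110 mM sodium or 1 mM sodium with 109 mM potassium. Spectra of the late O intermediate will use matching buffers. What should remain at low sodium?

Replacing an ion introduces another that may sustain the response. Potassium, like the fresh medium or the blank particles, could make sodium seem less important, leaving a small signal easily blamed on protons.

KR2 can pump potassium weakly, probably producing some O. Laboratories report mixed results, so in a homologue treat this as a possibility to test.

1. Add a potassium-free solution containing 1 mM sodium and non-transported N-methyl-D-glucamine, at matched pH and ionic strength.
2. Titrate intracellular potassium at fixed sodium. Below saturation, a substrate should increase steady current and speed its light-off decay.
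3. Test protons by varying intracellular pH from 6 to 9. Missing O cannot establish proton pumping, because O need not follow transport.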